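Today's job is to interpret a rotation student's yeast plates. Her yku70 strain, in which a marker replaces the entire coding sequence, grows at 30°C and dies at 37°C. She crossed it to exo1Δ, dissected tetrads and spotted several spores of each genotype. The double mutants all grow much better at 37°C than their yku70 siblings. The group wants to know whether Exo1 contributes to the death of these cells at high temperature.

A deletion that rescues a heat-sensitive repair mutant makes me ask what kind of allele I have. When the allele encodes an unstable protein, the double mutant may just have recovered that protein, perhaps through a suppressor picked up during growth. Separate isolates can do so independently, and I would then blot at the restrictive temperature before interpreting anything.

Here, though, the whole YKU70 coding sequence is gone. These cells make no Yku70 at any temperature, so there is nothing to stabilize or overproduce. They are heat sensitive because telomeres lacking Ku are poorly protected, and this becomes lethal in the warm. A Yku70 blot would give empty lanes for both single and double mutants. I can treat this as an ordinary interaction between two null alleles.

First, I will check the markers against her tetrad records and confirm both deletions by PCR, so that I know each spot is labeled correctly.

Second, I will repeat the assay for the figure with wild type, each single mutant and the double, using several spores of each with similar growth histories. I will match the culture densities, spot tenfold dilutions and incubate duplicate plates at 30°C and 37°C for two to three days.

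Third, I will compare the genotypes within each plate. The 30°C plate shows whether similar numbers of cells were spotted, and exo1Δ alone shows whether that deletion improves growth at 37°C in general. Her cross already shows that the improvement travels with exo1Δ among the yku70 spores.

Fourth, I will do our routine complementation, with EXO1 on a low-copy plasmid beside an empty vector, to see whether heat sensitivity returns.

If those controls hold, I will report that Exo1 contributes to the death of Ku-deficient cells at 37°C. Resection of exposed telomeres is the natural explanation, although plates alone do not measure it.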